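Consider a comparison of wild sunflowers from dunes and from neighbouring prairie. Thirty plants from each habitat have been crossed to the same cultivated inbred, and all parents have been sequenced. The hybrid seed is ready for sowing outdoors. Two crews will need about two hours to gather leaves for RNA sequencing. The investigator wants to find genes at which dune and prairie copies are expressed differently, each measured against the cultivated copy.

The most important decision is the route the crews walk. Sow dune and prairie hybrids side by side in pairs within randomised blocks, and have each crew harvest pair by pair, noting order, time, crew and position.

Finishing one habitat first seems harmless because every plant carries its own reference allele. However, a ratio cancels only what affects its two terms proportionally, and alleles can differ in their responses to sunlight, warmth and time of day. Even within ninety minutes, genes whose ratios follow sampling order can outnumber those distinguishing the populations. Consecutively harvested groups are therefore confounded and must be sampled again. Working quickly or randomising the libraries does not solve this.

With interleaved samples, fit a precision-weighted regression for each gene:

log2(wild/cultivated) = habitat + block + crew + cubic polynomial of order within crew.

Present the number of genes responding to order beside the number differing by habitat, and compare habitat estimates with and without adjustment. Differences that persist support cis divergence in leaves in that environment, but do not establish adaptation to dunes.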